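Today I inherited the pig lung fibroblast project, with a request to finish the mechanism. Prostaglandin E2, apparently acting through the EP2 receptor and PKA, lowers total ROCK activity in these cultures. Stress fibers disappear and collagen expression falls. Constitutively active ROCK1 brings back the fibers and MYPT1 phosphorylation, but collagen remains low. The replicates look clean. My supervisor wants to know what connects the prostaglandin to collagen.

Putting back one kinase leaves its inhibited relatives just as inhibited as before. These cells have regained ROCK1, but ROCK2 may still be off, and collagen could depend on it. MYPT1 cannot settle this because both isoforms phosphorylate it. More replicates would only repeat the ambiguity. If I called collagen ROCK-independent now, I might discard the very branch I am meant to find.

First, I will check which isoforms these cultures express and assay each one's activity after treatment. If only ROCK1 is present or inhibited, this concern goes away.

Second, I will leave out the prostaglandin and use two chemically distinct inhibitors that each block both ROCKs. If both lower collagen, ROCK2 becomes my main suspect.

Third, I will knock down EP2 and PKA in turn during treatment. A smaller fall in collagen would place it downstream of them. PKA has many substrates, so that alone would not implicate ROCK.

Fourth comes the experiment that deserves most of my effort. I will knock down ROCK1 and ROCK2 separately, blot to show that each knockdown spares the other, and measure fibers and collagen side by side. If the isoforms split the work, fibers should follow ROCK1 and collagen should follow ROCK2. If neither knockdown does anything, I will combine them to test redundancy. I cannot borrow these assignments from another cell type.

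Fifth, if ROCK2 is implicated, I will express its active form during treatment. Knockdown tells me whether it maintains collagen, while rescue tests whether losing its activity explains the prostaglandin's effect.

Agreement among the inhibitors and both sets of knockdowns would let me write "most likely through ROCK2." I will favor another pathway if verified inhibition of both ROCKs leaves collagen alone, or if restoring both fails. Today I can tell my supervisor only that ROCK1 was insufficient.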